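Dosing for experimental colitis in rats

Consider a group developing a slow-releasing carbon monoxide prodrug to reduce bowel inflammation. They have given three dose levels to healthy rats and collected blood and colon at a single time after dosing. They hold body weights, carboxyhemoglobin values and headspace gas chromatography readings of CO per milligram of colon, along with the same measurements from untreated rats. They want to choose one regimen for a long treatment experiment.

A hasty analysis would label every dose that failed to raise colon CO as too low, and might thereby discard the best one. Tissue makes its own CO and retains a pool that is probably bound to hemoproteins. Chromatography counts this together with whatever the drug supplies. A slow donor can act biologically while adding less than the ordinary variation between rats, so escalating until the reading moves risks needless exposure.

The regimen should instead be chosen by its effect on colitis.

1. Use the healthy rats to exclude poorly tolerated doses. Carboxyhemoglobin serves as a safety check but is a poor guide to benefit.
2. Choose a primary outcome, such as a blinded histological injury score, and write down the smallest improvement worth pursuing.
3. Run a pilot in rats with colitis, comparing each dose with a matched amount of its CO-depleted product. This comparison matters most, because it separates the action of CO from that of the remaining molecule. About six rats per group is a starting point, and a noisy score will need more.
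4. Test schedules in concurrent groups with equal weekly totals, so that frequency is not confused with amount.
5. Estimate each difference from control with its 95% confidence interval. Under a rule fixed beforehand, advance the lowest tolerated dose whose interval lies wholly on the side of benefit and whose effect is large enough to matter.
6. Check agreement with a downstream marker of inflammation, treating it as supporting evidence only.
7. Report colon CO descriptively. Before interpreting an unchanged value, estimate the rats needed per group as 16×(SD/difference)². Even an addition as large as one standard deviation requires about 16.

The evidence behind this approach is narrow and comes from mice, so neither doses nor background values should be assumed to transfer. Measure the background in rat colon, and check whether CO readings track improvement before giving them any role in selection.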